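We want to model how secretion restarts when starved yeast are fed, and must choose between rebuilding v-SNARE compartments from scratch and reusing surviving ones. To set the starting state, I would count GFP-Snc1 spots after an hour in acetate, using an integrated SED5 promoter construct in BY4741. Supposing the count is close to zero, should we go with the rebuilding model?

No, because that zero would give your model a false starting state. At such low expression, acetate leaves GFP-Snc1 diffuse in practically every cell, while equivalent GFP-Snc2 still shows a few large, bright compartments.

Make the same integrated N-terminal fusion for Snc2, and add Drs2-3xmCherry to identify the trans-Golgi network. After your hour in 2% potassium acetate, count foci in each colour and check that they coincide. Whether they get reused is a question for your refeeding data. Start the model from the Snc2 count, with surviving compartments allowed.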